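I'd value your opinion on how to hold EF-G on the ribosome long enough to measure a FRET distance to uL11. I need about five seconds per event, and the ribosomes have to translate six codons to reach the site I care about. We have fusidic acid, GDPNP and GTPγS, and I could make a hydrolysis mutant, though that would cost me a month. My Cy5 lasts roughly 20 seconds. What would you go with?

I'd use fusidic acid with GTP. It allows hydrolysis and translocation, then holds EF-G on the ribosome for seconds or longer. With a 20 second Cy5 lifetime, nearly 80% of dyes will survive your five seconds.

Because it can stall every codon, get the ribosomes into position first:

- Walk them to your site with unlabeled EF-G and GTP, omitting the next aminoacyl-tRNA so that they stop there. To catch the sixth translocation itself, stop one codon early and deliver the last ternary complex during imaging.
- Wash, then add about 10 to 20 nM labeled EF-G, 1 mM GTP and 50 to 100 µM fusidic acid.
- Record at 100 ms with an oxygen scavenger and Trolox, keeping the laser off during the walk. Check at half power that bleaching isn't limiting the dwells.

If repeated codons prevent walking, try around 1 µM fusidic acid during continuous translation and titrate, although you will need a way to count codons.

Your distance will mostly describe the post-hydrolysis, post-translocation state. If you want the GTP-like conformation, do the same walk, wash out the GTP and use 0.5 to 1 mM GDPNP. If GTP has to stay in, start near 1:2 GDPNP:GTP and raise the ratio if stalls are too short, since bound EF-G appears to escape by exchanging GDPNP for GTP. I'd skip GTPγS, whose slow hydrolysis gives mixed states, and the mutant, which would need the same staging.

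Keep traces in which Cy5 bleaches before the donor, since they give you the gamma correction needed for a distance.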